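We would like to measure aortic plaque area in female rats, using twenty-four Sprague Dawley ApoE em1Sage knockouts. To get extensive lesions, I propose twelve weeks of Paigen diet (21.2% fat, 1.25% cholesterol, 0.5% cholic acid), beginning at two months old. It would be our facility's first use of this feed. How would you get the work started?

Start small. This feed kills young males of your line in about two weeks, though labs' results differ. Whether females share that response is unsettled, but if they do, you could lose all twenty-four.

Feed it to three or four females for at least four weeks, beside matched normal-diet controls. Check breathing and activity twice daily under approved humane endpoints. After any death or distress, withdraw it, euthanize rats at endpoints, necropsy casualties and pilot a milder recipe. If all stay healthy, launch the study with continued monitoring.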